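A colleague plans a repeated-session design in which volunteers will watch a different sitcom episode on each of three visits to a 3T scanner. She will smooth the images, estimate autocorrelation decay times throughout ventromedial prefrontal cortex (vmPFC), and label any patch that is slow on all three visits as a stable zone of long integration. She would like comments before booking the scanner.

Repeat visits will show reliability, but an artifact tied to anatomy could return on every visit too. That matters because, in smoothed 3T television-viewing data, vmPFC voxels with poorer temporal signal-to-noise ratio (tSNR) tend to show longer decay. Not every lab gets the same result, so she should look for it in each session.

I would add one step before any patch is labelled. She should divide each voxel's mean, taken before denoising, by its temporal standard deviation, then plot decay time against this tSNR for each person and visit. With no trend, her plan stands. An upward trend means noisy voxels may look too fast. A consistent downward trend calls for regressing decay time on tSNR within each session and showing residual maps alongside the originals.

Neither the plot nor the regression can distinguish artifact from truly slow tissue, and the adjusted version is not proven more accurate. I recommend going ahead, provided that, if the trend is downward, she reserves her label for patches that are slow in both versions.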